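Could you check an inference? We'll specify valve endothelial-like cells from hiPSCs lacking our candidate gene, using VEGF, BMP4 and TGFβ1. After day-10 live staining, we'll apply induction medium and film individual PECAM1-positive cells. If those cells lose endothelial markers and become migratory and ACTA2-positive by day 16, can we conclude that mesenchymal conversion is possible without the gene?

You are accepting cells on an initial stain, which can promise more stability than they have. With this cocktail, apparently clean cells can turn mesenchymal uninduced, probably owing to BMP4 and TGFβ1. Labs differ on this, so someone measuring induction strength should check day-16 controls and try 100 ng/mL VEGF alone in E6.

To mislead you, though, drift would have to affect your claim, and you ask only whether conversion can happen. A tracked cell that converts spontaneously has done so without the gene, just as an induced one has. Go ahead, and report that result as showing that the gene is dispensable for conversion under these conditions.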